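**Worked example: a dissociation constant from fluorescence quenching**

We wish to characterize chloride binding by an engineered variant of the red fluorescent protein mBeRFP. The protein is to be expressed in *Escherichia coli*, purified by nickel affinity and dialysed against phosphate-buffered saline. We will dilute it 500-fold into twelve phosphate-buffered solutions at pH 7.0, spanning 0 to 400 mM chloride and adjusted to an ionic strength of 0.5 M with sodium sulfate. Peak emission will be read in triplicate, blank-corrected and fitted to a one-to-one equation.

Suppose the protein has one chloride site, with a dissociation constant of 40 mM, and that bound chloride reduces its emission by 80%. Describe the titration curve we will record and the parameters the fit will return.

Let's follow one protein molecule. It leaves dialysis in about 140 mM chloride, mostly bound. After 500-fold dilution, only about 0.3 mM chloride comes with it, so it releases its ion and re-equilibrates, probably well before we read it. In our nominal zero, occupancy is below 1%, which we can neglect.

It now meets phosphate and roughly 150 mM sulfate, with less sulfate in the tubes containing more chloride. Could these occupy its site? Sulfate binding with a dissociation constant near 150 mM would roughly double our apparent value. But sulfate is larger, doubly charged and very costly to dehydrate, so it is a poor fit for a chloride pocket in a protein barrel. Phosphate faces similar obstacles. Nothing here suggests that either binds or quenches appreciably, and our molecule should stay folded at this pH and ionic strength.

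We therefore expect a falling hyperbola, F/F₀ = 1 − 0.8[Cl⁻]/(40 mM + [Cl⁻]). Emission will be 60% of its starting value at 40 mM, 43% at 100 mM, 33% at 200 mM and 27% at 400 mM. Our last point is only 91% saturated, so we let the plateau float. The fit will return a dissociation constant of about 40 mM and a maximal quench of about 80%, leaving a 20% plateau.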